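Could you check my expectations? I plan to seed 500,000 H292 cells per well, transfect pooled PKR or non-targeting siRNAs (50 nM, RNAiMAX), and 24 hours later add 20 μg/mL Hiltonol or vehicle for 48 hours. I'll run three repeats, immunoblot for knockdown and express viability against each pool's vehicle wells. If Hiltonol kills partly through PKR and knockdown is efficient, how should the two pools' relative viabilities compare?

Lipid-delivered siRNA was worked out largely on proliferating, adherent lines. It relies on good uptake, on cells tolerating short duplexes without a strong antiviral response, and on silencing that outlasts the assay. H292 is an adherent epithelial line that broadly fits, and the 72-hour endpoint falls within the usual silencing window. However, it also senses double-stranded RNA, which is the very response being measured.

The transfection itself could therefore slow growth or prime that response. Duplexes of about 21 nucleotides are too short to activate PKR efficiently, unlike the long poly(I:C) in Hiltonol, although modest toxicity at 50 nM is plausible. Both pools receive the same lipid and RNA dose, and dividing by each pool's vehicle wells removes baseline growth differences. To erase the comparison, one pool would have to alter Hiltonol sensitivity by about as much as losing PKR does. That is unlikely, particularly as pooling dilutes each sequence's off-target effects. Residual lipid might help Hiltonol enter the cytosol, but it would do so in both arms.

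The method also assumes that the target stays depleted, whereas PKR is interferon-inducible and Hiltonol may raise its transcription. The silencing machinery continues to cleave new transcripts, however, so an efficient knockdown should leave PKR well below that of treated controls. Blotting Hiltonol-treated wells at the endpoint would confirm this.

The PKR pool should show higher relative viability than the non-targeting pool, while probably remaining below its own vehicle level. The rescue should be partial because other routes, such as TLR3, MDA5 and OAS/RNase L, remain available, as does a little residual PKR. The size of the gap will depend on PKR's share of the killing, and the planned comparison is suitable for detecting it.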